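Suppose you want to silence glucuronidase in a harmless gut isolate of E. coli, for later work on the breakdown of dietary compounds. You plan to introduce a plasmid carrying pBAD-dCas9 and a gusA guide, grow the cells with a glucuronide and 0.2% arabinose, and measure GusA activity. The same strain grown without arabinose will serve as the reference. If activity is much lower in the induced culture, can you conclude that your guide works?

You cannot, because either tube could mislead you. In E. coli BL21(DE3) carrying pBAD-dCas9 in LB, 0.2% arabinose leaves GusA activity low even with no guide present. If your isolate behaves that way, a useless guide will look excellent. Giving a no-guide strain the same arabinose would expose this, but it would not give you back the range you need for measuring knockdown.

Now look at your reference tube. In BL21(DE3), with dCas9 and a constitutive guide on one p15A plasmid, the best guides cut activity about 100-fold with no arabinose at all, probably because pBAD leaks. Uninduced knockdown also occurs in other enteric strains, although it can be weaker. Your reference may already be silenced.

So here is what you do. First, build a no-guide version of the isolate and a few versions with guides against the non-template strand, within about 500 bp of the start codon.

Second, dilute overnight cultures 1:50 into selective LB containing 1 mM p-nitrophenyl glucuronide, or pNPG, to induce the gus operon. Give each strain one tube with no added sugar and one with 0.2% arabinose. Add a no-guide tube with neither pNPG nor sugar as your baseline.

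Third, grow them for 3 hours at 37°C, then wash, permeabilize and assay the cells.

Fourth, read the no-guide tubes before any others. In BL21(DE3), pNPG alone lifts activity about 100-fold over baseline, which gives you a benchmark. If arabinose pulls that activity down in your isolate, it is confounding your assay.

Finally, compare the guides with the no-guide strain in the tubes without arabinose. If all are weak, try titrating arabinose from very low doses. There may be no useful dose, so accept one only if it improves knockdown and preserves no-guide activity. If good guides already approach baseline, leave arabinose out and base your conclusion on that comparison.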